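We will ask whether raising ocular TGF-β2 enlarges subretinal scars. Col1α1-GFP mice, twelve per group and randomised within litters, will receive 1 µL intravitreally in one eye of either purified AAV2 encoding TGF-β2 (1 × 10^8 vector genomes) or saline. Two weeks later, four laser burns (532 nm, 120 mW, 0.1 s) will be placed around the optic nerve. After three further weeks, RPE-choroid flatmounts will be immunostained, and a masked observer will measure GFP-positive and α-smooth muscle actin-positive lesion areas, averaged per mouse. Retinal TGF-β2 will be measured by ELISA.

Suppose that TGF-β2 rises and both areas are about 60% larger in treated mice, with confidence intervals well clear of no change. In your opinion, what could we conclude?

If I imagine this conclusion proving wrong despite good controls, I end up at the injection. Saline matches the needle injury and volume, but not the capsid, vector DNA or impurities. These could prime microglia and enlarge later scars, and the ELISA would still show the expected rise in TGF-β2.

How much could that contribute? The vector would have to cause a response lasting two weeks and strong enough to enlarge scars by more than half. Inflammation from AAV depends on dose, and 10^8 purified genomes is low for a mouse eye, roughly ten to a hundred times below common doses. Intravitreal AAV2 also mainly reaches the inner retina, whereas the burns provoke intense inflammation at the RPE and choroid. I think a vector effect that large is unlikely, although a dose-matched non-coding vector would test it directly.

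I also wonder whether TGF-β2 merely brightens both markers, since it induces both genes. But collagen-producing, α-smooth muscle actin-positive tissue is the fibrosis being measured, so this mainly limits claims about cell origin or number.

I would conclude that raising ocular TGF-β2 very probably enlarges laser-induced subretinal scars, by about 60% in area at three weeks. I would not infer that more pericytes migrated in.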